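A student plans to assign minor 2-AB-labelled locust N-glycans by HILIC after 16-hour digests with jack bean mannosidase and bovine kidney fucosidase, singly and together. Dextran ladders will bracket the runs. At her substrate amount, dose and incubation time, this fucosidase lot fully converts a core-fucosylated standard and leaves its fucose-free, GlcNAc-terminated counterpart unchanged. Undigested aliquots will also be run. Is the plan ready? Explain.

Retention drift could mimic a digestion shift, but the bracketing ladders cover that.

A subtler issue is reliance on an enzyme isolated from tissue, since accompanying activities vary by lot. Kidney fucosidase sometimes includes β-N-acetylglucosaminidase, which probably lets mannosidase destroy minor GlcNAc-capped glycans overnight. With an untested lot, peaks lost only in the combined digest would need glucosaminidase digestion and a mass before being called fucosylated.

That error requires the preparation to remove GlcNAc under the working conditions. Hers leaves a suitable standard intact under exactly those conditions, while still cleaving fucose. The plan is therefore ready. She should run the digests as written and read a fucosidase-induced shift of about 0.5 glucose units as loss of core fucose.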